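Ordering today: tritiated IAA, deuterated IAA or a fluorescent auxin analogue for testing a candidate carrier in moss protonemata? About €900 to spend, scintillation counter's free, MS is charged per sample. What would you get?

I'd get tritiated IAA. Testing a carrier takes many time points and replicates, which you can count for free, and it works at nanomolar concentrations. Get a delivered quote, since a small pack could use most of your €900, and confirm that your lab's authorisation covers tritium.

Start with 10 to 20 mg of week-old protonemata per sample in medium buffered with MES at pH 5.7, containing 10 to 20 nM tracer. Sample in quadruplicate at 1, 2, 5, 10 and 20 minutes, filter, rinse briefly with cold medium and count. For export, preload for 20 to 30 minutes and follow release into fresh medium. Compare wild type with at least two independent overexpression or knockout lines, and add excess unlabelled IAA to test saturation. Keep assays short because the counter also sees metabolites, and correct for chlorophyll quenching.

Deuterated IAA is better if you lack radioisotope approval or the quote is too high. It distinguishes intact IAA from conjugates, but sample charges will limit replication. I'd skip the fluorescent analogue, since your carrier may not recognise it and a negative would tell you little.

Put any change towards scintillant and unlabelled IAA.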